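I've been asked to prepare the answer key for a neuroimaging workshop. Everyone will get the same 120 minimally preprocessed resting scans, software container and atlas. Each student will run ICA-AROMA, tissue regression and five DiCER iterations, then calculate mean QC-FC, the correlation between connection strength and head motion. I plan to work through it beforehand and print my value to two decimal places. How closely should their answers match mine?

Most instructors would worry about mismatched installations, but the shared container takes care of that.

What bothers me is that I'd be using one realisation of a procedure to predict many independently started ones. A result can seem perfectly definite while its starting state stays put, then move as soon as that state is drawn again. A motor-coated bead on a microtubule can keep pulling one way, yet reverse after it has tumbled and been replaced, probably because other motors now touch the track.

My run would be one placement, and each student's randomly started ICA would be another. They would remove different components, and DiCER would build its regressors from different leftovers. My key would be falsely precise, and I could mark correct work as wrong.

Having 120 participants doesn't smooth away ICA-AROMA's randomness, and DiCER makes it worse. I should be ready for answers more than 0.1 apart, possibly with opposite signs, though I must measure the spread in these scans. Imposing one seed would merely give everyone the same arbitrary answer. I'll run the exercise about ten times from the ICA onward, with different recorded seeds and cleared caches, and confirm that the decompositions differ. The key will give the mean and range of those runs.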